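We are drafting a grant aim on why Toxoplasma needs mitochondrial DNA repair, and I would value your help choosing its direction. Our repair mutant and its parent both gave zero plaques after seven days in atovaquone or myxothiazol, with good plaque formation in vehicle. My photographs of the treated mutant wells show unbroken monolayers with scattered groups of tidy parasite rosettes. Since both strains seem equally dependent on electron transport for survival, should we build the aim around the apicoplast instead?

The tidy rosettes in your treated wells suggest that the mutant is still alive. Parasites with defective mitochondrial DNA repair can survive these inhibitors while growing too slowly to form plaques in seven days. Your zeros therefore do not establish equal dependence on electron transport.

Before redirecting the aim, run a longer assay. Allow 4–5 hours for invasion, add each inhibitor, and leave it on. Check spare plates for healthy vacuoles on days 5 and 7, then fix the undisturbed treated plates together around day 12. That endpoint comes from just one lineage, so adjust it to when your clusters become countable. Also fix one treated set on day 5, and separate vehicle plates at days 5–7. Compare strains using 100 × treated plaques / vehicle plaques, stating both times.

Include a complemented line, and test pyrimethamine and clindamycin for equally long. If the mutant gains a late advantage only in mitochondrial inhibitors, build the aim around that tolerance. Leave open whether it reflects slow replication or quiescence with regrowth as the drug decays.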